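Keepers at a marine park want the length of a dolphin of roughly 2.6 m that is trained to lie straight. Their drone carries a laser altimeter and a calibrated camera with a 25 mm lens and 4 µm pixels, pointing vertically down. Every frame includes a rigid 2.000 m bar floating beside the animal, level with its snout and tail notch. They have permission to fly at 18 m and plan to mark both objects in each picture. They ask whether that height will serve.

Begin with how the image forms. At height H, with focal length f and pixel pitch p, a dolphin of length L spans n = fL/(pH) pixels. When the laser supplies H, its error passes directly into L. Tilt and poor returns over water can make that error several times the rating, which is why laser-scaled work with such a lens often benefits from 40–50 m.

Here, however, a bar of length B lies at the same distance and spans m = fB/(pH) pixels. Dividing the equations gives L = Bn/m. Height cancels, so no altimeter reading enters the answer.

What still depends on height is marking. With an error of k pixels in each length, its relative contribution is √((k/n)² + (k/m)²). At 18 m, n is about 900 and m about 690, so two-pixel marking contributes roughly 0.4%. Climbing to 45 m would raise that to 0.9% with nothing gained.

The keepers should fly at 18 m as planned, scale each frame from the bar, and average several frames in which the animal is straight.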